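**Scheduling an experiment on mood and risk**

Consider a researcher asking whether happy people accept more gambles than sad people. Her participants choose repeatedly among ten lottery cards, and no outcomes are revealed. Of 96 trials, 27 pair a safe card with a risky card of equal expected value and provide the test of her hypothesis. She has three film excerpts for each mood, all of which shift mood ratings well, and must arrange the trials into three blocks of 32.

Most researchers would show an excerpt before each block and allot nine test trials to each. Yet a repeated induction can succeed on the rating scale while losing much of its hold on behavior. Averaging across these blocks may leave little more than half the initial effect.

She should instead place all 27 test trials in the opening block, add only indispensable fillers, and preregister that block's group contrast. Secondary comparisons can follow, with the understanding that they may underestimate mood's influence.

To price an alternative schedule, compute R = Σ w_b × λ^(b−1), where w_b is the proportion of test trials in block b and λ is the proportion of the effect surviving each block. Sample requirements grow roughly as 1/R². An even split approximately triples them if λ is 0.45 and nearly doubles them if it is 0.7.

These values are tentative, so she should plot pilot choice differences across and within blocks. Spreading trials remains sensible for stable effects or time-course questions, and tasks that reveal outcomes may behave differently.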